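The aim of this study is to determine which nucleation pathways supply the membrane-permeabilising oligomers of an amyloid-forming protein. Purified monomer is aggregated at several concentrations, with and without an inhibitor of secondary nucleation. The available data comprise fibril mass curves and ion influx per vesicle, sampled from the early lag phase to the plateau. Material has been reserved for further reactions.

Inhibitor sensitivity alone will not determine origin, because neutralisation after formation can erase a primary population while a secondary one remains detectable. Suppression exceeding the kinetic prediction will be treated as a warning.

We will separate populations by influx per event. Those that precede fibril growth, become scarce with 2% seeds and withstand a chemically unrelated secondary-nucleation inhibitor will be classed as mainly primary. Those that accompany growth, dominate seeded reactions and decline with that inhibitor will be classed as mainly secondary. Adding the original inhibitor to preformed aggregates will test neutralisation. Conflicting outcomes will be reported as unresolved.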